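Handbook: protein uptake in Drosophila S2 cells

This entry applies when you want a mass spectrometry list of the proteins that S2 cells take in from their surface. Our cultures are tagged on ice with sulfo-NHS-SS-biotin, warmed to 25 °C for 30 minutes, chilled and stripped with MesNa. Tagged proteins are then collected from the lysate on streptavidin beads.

1. Measure uptake beside never-warmed, stripped cells, taking unstripped cells as the total, because surviving surface biotin looks internalized. Uptake varies, and even HeLa residuals span below 0.1% to about 2% between labs.
2. Calculate contamination as r(1 − f)/[f + r(1 − f)], with residual fraction r and internalized fraction f.
3. If it matters, mask cold, intact cells with 25–50 µg/mL free streptavidin for 30 minutes. Evidence is limited and mixed, so confirm that only surface signal disappears.
4. Wash five times before lysis, since leftover streptavidin hides internal biotin.
5. Subtract an identically processed, never-warmed control from each peptide to remove remaining background.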